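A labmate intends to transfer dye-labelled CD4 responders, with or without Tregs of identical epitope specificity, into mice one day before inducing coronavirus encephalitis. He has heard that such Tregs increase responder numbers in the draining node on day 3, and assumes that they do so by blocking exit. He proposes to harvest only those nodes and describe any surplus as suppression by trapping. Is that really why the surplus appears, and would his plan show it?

He can count on the surplus. These Tregs raise node counts and increase dye dilution there on day 3. They lower node counts on day 4 and raise them again on day 5, inhibiting division in the node on both days. Spleen and brain counts are lower throughout.

His explanation is a likely one, but it is unproven. Holding divided responders in the node would account for both the local excess and the shortage elsewhere. The Tregs might also briefly increase recruitment or division in the node, and his single sample could not tell these apart. Taken alone, it would simply look like a stronger response. The following design reveals suppression whichever explanation is right.

1. Set up groups with and without Tregs for days 3, 4 and 5 after infection, using congenic markers to keep transferred Tregs out of the responder gate.
2. Collect draining nodes, spleen and brain each day. Expect sparse brain responders until day 5.
3. Convert events to cells per organ. With beads, divide responder events by the fraction of beads acquired, and then by the fraction of the organ stained.
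4. Examine dye profiles in node and spleen. Treat cells beyond about nine divisions as unresolved, and skip the expansion index when undivided or divided cells are rare.
5. Interpret the tissues together for each day. Smaller numbers and less division in both node and spleen support suppression, while a full node with depleted distant sites suggests retention.

To pursue the cause, the first thing to try is giving the egress blocker FTY720 to groups with and without Tregs. A surplus that disappears when neither group's cells can leave would favour an effect on exit, whereas one that persists would point him towards recruitment or division.

He should run the three-day series to establish suppression, and add the FTY720 comparison if he wants to argue for trapping.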